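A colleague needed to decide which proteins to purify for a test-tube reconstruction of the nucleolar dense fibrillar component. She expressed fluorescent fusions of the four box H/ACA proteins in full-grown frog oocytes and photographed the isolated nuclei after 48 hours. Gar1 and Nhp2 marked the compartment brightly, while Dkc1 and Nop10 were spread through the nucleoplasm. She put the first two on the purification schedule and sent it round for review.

These images do not justify leaving out Dkc1 and Nop10. They show which newly made proteins can join a finished nucleolus, whereas the reconstruction needs the proteins already living there. A core subunit can fail that test while its partners pass, probably because endogenous copies hold its sites and rarely leave. That mechanism is unproven, but it makes a higher dose a poor bet.

Before revising the schedule or changing tags, she should confirm that both fusions are intact and inject the same mRNAs into one- or two-cell embryos, where nucleoli will form with the fusion present. She can start at 100–500 pg, reduce to the lowest clearly visible dose, and include Gar1 as a control. About a day later, after gastrulation, she should divide nucleolar by nucleoplasmic intensity in unwashed nuclei, subtracting background from both. A value clearly above one indicates enrichment.

Dkc1 should accumulate there. Whether tagged Nop10 will is not established, so her pilot must answer that. Both are known members of the complex and should stay on the schedule meanwhile.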